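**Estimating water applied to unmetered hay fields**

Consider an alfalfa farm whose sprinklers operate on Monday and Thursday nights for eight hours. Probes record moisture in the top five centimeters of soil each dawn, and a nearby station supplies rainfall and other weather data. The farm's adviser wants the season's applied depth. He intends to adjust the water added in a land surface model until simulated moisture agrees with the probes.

Deliver every candidate amount during those same Monday and Thursday hours. Spreading it evenly can leave modeled soil systematically drier, so the fit compensates with extra water. A gap of only 0.01 cm³/cm³ can move the answer by 20% or more. Totals may run roughly a third high for twice-weekly watering, or half for daily morning watering, while correlating closely with the truth. The effect is not found consistently, so check it locally: simulate a known pulsed total, recover it under both schedules, and compare the seasonal sums.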